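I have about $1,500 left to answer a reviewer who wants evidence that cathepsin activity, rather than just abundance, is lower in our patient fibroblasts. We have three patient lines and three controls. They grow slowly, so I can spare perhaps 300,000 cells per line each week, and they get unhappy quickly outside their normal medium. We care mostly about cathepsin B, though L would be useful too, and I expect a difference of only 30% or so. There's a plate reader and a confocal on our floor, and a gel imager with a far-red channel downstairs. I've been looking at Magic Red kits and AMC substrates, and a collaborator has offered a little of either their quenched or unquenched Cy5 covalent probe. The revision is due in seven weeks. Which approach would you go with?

I'd use your collaborator's unquenched Cy5 probe, label live cells in their normal medium, and read it by gel. This needs few cells and separates cathepsins by size. Check that the probe is cell permeable and covers B and L. The quenched version allows confocal images too, but some quenched probes label mainly L and could miss B.

1. Spend the first two weeks piloting on a control line. Seed about 100,000 cells per well in a 12-well plate and try 1 µM probe for 30, 60 and 120 minutes. Choose a time when signal is still rising, since saturation could hide a 30% difference.
2. Include a well pretreated for an hour with 25 to 50 µM E-64d to confirm specificity. CA-074Me helps assign B, although it can also inhibit L.
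3. Wash, lyse in about 30 µL, boil in reducing sample buffer, and run 10 to 20 µg on a 12 to 15% gel. Scan without saturated pixels and normalize to total protein. Quantify the cathepsin bands individually, since unquenched probe can also label serum albumin near 66 kDa, which would dilute your difference in a whole-lane measurement.
4. Transfer that gel and blot for cathepsin B, then L. Probe signal relative to mature enzyme tells the reviewer whether activity falls beyond any change in abundance.
5. Run all six lines in duplicate in each of weeks three to five, matching passage and confluence. Average the repeats for each donor and report the effect size, since three versus three may miss significance.

If the bands are too faint, fall back on Z-Arg-Arg-AMC in lysates, at about 50 µM and pH 6 with DTT, with and without CA-074. It is also an affordable second assay for B, though it loses the native lysosomal environment. I'd skip Magic Red, because lysosome content and imperfect selectivity complicate a small difference.

Spend the money on antibodies, inhibitors and the AMC substrate, and freeze spare unlabeled cells each week so the fallback is ready.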